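In primed mouse macrophages, NLRP3 fusions that cluster and signal without a trigger can resist MCC950, even with an unmutated binding site and drug present before expression. Expect little or no drop in IL-1β release at up to 10 µM. Relying on MCC950 alone can therefore cost you your inhibited control, or wrongly suggest that signaling bypasses the NACHT domain. Use oridonin, RRx-001, CY-09 or G5, which all suppress these fusions dose-dependently.

MCC950 still works on nigericin-stimulated wild-type NLRP3, membrane-tethered versions that need a trigger, and a constitutively active disease mutant. This is not a like-for-like comparison, because tag, location, mutation, trigger and dosing schedule could also contribute to the difference.

MCC950 holds NACHT closed, and the likely reason for resistance is that clustering loosens this conformation. Alternatively, the drug may still bind while crowding lets the few drug-free molecules assemble. The procedure works either way.

Resistance holds in immortalized NLRP3-knockout macrophages for mouse NLRP3-YFP fused to PACT, TDP43 or a Golgi-targeting GOLGB1 fragment, with mild inhibition of the last, while the sensitive disease mutant is R258W. Check before relying on MCC950 with other clustering tags, other cells, or clustered human or endogenous NLRP3. In those cases, titrate 0.1–10 µM beside oridonin or CY-09, at low and high induction where applicable, and keep MCC950 if it inhibits.

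1. Choose 0.5–2.5 µM oridonin, 1.56–6.25 µM CY-09 or 0.1–0.5 µM RRx-001. The deubiquitinase inhibitor G5 also works at 0.31–1.25 µM, but acts indirectly.
2. Include the sensitive disease mutant or nigericin-stimulated wild type to confirm that each drug is active.
3. Include a trimerized pyrin domain, which signals without NACHT. Use doses that spare it, since inhibition here points to effects on priming, viability or downstream steps.
4. Add inhibitor 30 minutes before LPS and inducer. Do not assume that later dosing reverses established activity.
5. Collect supernatants about 11 hours later and measure IL-1β by ELISA. Express each response as 100 × treated/vehicle for the same construct.
6. Before claiming NACHT bypass, disable ATP binding with a Walker A mutation in the fusion. Loss of activity at similar expression means that signaling still needs NACHT.

By default, inhibit clustered, trigger-free fusions with oridonin, CY-09 or RRx-001 added before induction, and do not read a flat MCC950 curve as NACHT bypass.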